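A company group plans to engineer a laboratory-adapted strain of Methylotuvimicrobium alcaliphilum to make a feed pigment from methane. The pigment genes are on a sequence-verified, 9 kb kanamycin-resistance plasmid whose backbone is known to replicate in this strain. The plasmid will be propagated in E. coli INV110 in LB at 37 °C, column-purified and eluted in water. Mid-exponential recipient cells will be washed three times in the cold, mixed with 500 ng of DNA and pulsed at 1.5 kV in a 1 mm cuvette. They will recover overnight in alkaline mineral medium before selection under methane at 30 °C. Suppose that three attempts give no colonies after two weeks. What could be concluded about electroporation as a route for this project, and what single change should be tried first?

Three blank attempts sound damning, but if all used the same DNA source and protocol, I would count them as one condition failing three times.

What could be responsible? The backbone replicates in this strain and the plasmid is verified, so neither is a good suspect. Nine kilobases is manageable, and DNA in water should not cause arcing. The field is 1.5 kV across 0.1 cm, or 15 kV/cm, which is reasonable for bacteria. Overnight recovery and two weeks of selection should suffice. Washing could injure a salt-adapted organism, and the pigment genes could be toxic, so those remain open.

Next I wonder how this DNA differs from DNA that has already established in the strain. If the backbone was introduced by conjugation, it probably came from a methylating donor and entered as a single strand. Here it arrives double-stranded from INV110, which lacks Dam and Dcm methylation. Sequence verification would not reveal that difference.

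Unmethylated DNA helps when a recipient attacks foreign methylation. However, it can hurt when the recipient has a restriction enzyme whose sites Dam or Dcm would have protected. I don't know which applies here, so the choice of INV110 is an untested assumption. The same preparation could transform E. coli perfectly and still be destroyed in the methanotroph.

I would conclude only that this protocol failed with this unmethylated plasmid, leaving electroporation a viable route. My first change would be to propagate the plasmid in a dam-positive, dcm-positive host such as DH10B, then compare both preparations on one batch of cells. I think this is the likeliest single fix, although I put its chance of yielding colonies at only about even.

As one precaution, I would plate pulsed cells without kanamycin, so that another blank result can be distinguished from cell death.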